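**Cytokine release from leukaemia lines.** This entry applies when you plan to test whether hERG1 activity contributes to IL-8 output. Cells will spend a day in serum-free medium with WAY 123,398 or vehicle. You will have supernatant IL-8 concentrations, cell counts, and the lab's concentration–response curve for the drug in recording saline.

1. Don't take the culture dose straight from that curve. A dose giving about 90% block in saline gives far less after 15 minutes in warm Opti-MEM. This is known for hERG1 in HEK cells, so check your own combination.
2. Prepare the usual dose and a higher one fresh in saline, in medium for 15 minutes at 37°C, and in medium kept with cells all day. These reveal both early and late losses.
3. Measure percentage block by each in voltage-clamped hERG1 cells. Include drug-free medium as a baseline, since medium may itself alter current.
4. Keep the usual dose if its block survives. Otherwise, measure IL-8 across doses reaching one that still blocks strongly, to see whether release follows block.
5. When raising the dose, test a line with related EAG channels but no hERG1, including at the top dose, because selectivity can suffer. Also try a second blocker, and check cell counts and another secreted product for general suppression.
6. Report unchanged IL-8 as inconclusive unless you verified strong block under assay conditions.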